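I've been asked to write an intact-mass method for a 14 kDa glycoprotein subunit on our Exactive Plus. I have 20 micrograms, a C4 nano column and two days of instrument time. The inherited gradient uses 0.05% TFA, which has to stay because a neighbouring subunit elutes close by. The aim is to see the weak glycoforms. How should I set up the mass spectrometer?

Something in my eluent will cling to the ions, and I must choose where to shake it loose. Comparing dial values won't help, because different regions turn their settings into internal energy differently. If I choose by the biggest number, I could spend my sample on spectra in which scarce glycoforms are divided among TFA satellites and drop below threshold.

The practical knowledge for this model, though thin, is that in-source CID can leave about 30% adducts even at 100 V. All Ion Fragmentation leaves about 3% at its minimum energy and can raise signal severalfold, probably because the collision cell transfers energy more efficiently. I'll therefore keep the gradient and start with All Ion Fragmentation at 10 eV. Triplicate runs with it on and off should show the 113.993 Da satellites falling, and I'll accept the method if sialic acid loss doesn't rise.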